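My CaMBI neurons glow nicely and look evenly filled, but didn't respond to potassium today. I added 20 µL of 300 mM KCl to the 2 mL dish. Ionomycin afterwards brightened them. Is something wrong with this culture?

Your culture is probably fine. Adding 20 µL of 300 mM KCl to 2 mL raises potassium by only about 3 mM, usually too little for a clear response. The even filling and ionomycin response suggest the sensor is working.

Aim for about 50 mM. Make imaging buffer with 100 mM KCl replacing equimolar NaCl, keeping 2 mM calcium, then swap 1 mL of the bath for it. Warm it and match the furimazine concentration so the addition itself doesn't change brightness.

For a quick check, 350 µL of your existing stock into 2 mL also gets you there, although it's hypertonic. Use a fresh dish that hasn't seen ionomycin, and expect brightening within seconds.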